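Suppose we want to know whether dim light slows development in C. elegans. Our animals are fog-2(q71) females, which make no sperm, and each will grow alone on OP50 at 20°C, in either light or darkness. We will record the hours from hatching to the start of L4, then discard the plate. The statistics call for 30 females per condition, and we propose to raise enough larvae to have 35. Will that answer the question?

It will, although the genotype should make you pause. Keep these females for a lifespan assay and you can expect more than half of the virgins to die of vulval rupture. Mate them for a day and rupture becomes rare, but roughly half die when their eggs hatch inside them. For that kind of work, you would assume that only 40–45% reach a death from old age, and divide your required deaths by that fraction. You would also watch a small pilot group to the end of life, because laboratories do not all see the same rates.

Now ask when our stopwatch stops. It stops as the animal enters its fourth larval stage. She is not yet an adult, and both hazards belong to adulthood. Whatever might have happened to her next week, her developmental time is already in our notebook.

Our spares therefore have to cover only everyday mishaps, such as a larva injured during transfer. We keep the ordinary design and raise 35 females per condition.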